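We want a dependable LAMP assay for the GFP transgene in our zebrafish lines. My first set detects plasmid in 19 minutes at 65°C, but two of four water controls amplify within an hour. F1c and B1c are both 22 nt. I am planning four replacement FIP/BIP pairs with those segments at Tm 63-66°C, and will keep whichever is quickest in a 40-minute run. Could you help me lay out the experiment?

A winner from that quick screen could easily be the wrong pair. All four candidates sit in a narrow conventional window, and stopping at 40 minutes hides late background. Much shorter stems are often faster or cleaner. They probably still close because folding within a strand is more stable than the calculated Tm implies.

Start from your existing set and freeze F2, B2, F3, B3 and the loop primers. Delete bases at the 5′ ends of F1c and B1c together, working out each segment's nearest-neighbor Tm apart from the rest of its primer.

| Pair | Length of each stem | Approximate Tm |
|---|---|---|
| A | 17 nt | 57°C |
| B | 15-16 nt | 52°C |
| C | 14 nt | 47°C |
| D | 12 nt | 40°C |

AT-rich stems need extra bases, and Tm programs vary by several degrees. Pair D earns its place because background sometimes persists until Tm is 40°C or slightly lower. At about 10 nt, expect to lose speed. Inspect each whole FIP and BIP especially carefully for dimers, given their length and concentration. Your original pair needs wells only if some are left over.

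Run all four for 90 minutes, with replicates of plasmid and water. You cannot infer one pair's behavior from its neighbors. Let the worst water well assign the grade: minimal signal is best, followed by weak endpoint signal, amplification after 45 minutes, and amplification before 45. Keep the quickest pair within the top grade reached, even if a slightly longer one is quicker overall. Should none be clean, move elsewhere in GFP.

Finally, challenge your choice with around 20 negatives and serial dilutions in wild-type fin-clip lysate. True product should give a gel ladder, whereas artifacts usually smear. These checks matter because the suggested lengths have had little testing across genes and mixes, and trimming's influence on detection limit remains unknown.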